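A hasty observer would discard a morpholino that barely alters RNA splicing after two days in mature retinal organoids. These synthetic molecules act quickly in flat cultures, but in the organoid their effect can climb for a month, possibly because they penetrate slowly and persist in cells that no longer divide.

The same observer would decide that the signal LIF cannot restore embryo implantation in mice with deficient uterine glands and weak progesterone responses. It does fail on the customary day, but their uterus becomes receptive late, and the next day it works. Each verdict relies on a calendar drawn up for a faster system.

A worked case follows.

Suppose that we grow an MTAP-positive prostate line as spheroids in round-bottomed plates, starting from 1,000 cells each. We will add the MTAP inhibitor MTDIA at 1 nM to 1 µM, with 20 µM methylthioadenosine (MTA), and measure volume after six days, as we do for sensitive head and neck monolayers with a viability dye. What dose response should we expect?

An untried model is being given only as long as a proven one needs, so a response that is merely late will be recorded as missing. The monolayers correspond to the flat cultures and normal mice, and the spheroids to the retina and mutant uterus. We should suspect that the curve will be nearly flat and will understate sensitivity. The remedy follows the retina, since the cells need prolonged exposure rather than one later dose.

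Even in monolayers, prostate lines that show nothing at six days can reach nanomolar IC50s by twelve, possibly because they initially counter the drug with more MTAP. The delay in spheroids must be measured. Treat for at least twelve days, exchanging medium, inhibitor and MTA every 48 hours. Compare with MTA-only spheroids on days 4, 8 and 12, confirming that those are still growing, and carry on until any falling IC50 stabilises. Exclude the model, or use it as a negative comparator, only if the entire course is flat.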